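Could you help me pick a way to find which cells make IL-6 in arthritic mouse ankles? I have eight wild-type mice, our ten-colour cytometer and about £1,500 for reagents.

I'd use intracellular flow on digested ankles, with five arthritic mice at peak swelling and three controls.

Pool each mouse's ankles, keeping bones intact to exclude marrow. Digest for 45 minutes at 37°C in 1 mg/ml collagenase IV, 0.1 mg/ml DNase I and 5 µg/ml brefeldin A. Incubate another three hours in brefeldin, without stimulation.

Stain for viability, CD45, CD11b, Ly6G, CD64, CD3, CD19, CD31, podoplanin and IL-6 (MP5-20F3 in PE). Include a fluorescence-minus-one and an LPS-stimulated aliquot. Small vials should roughly fit your budget, and practising on spare tissue helps ensure you recover fibroblasts, the likeliest source.

If staining is weak, sort populations for Il6 qPCR. RNAscope is better for location and avoids digestion-induced IL-6, so consider fixing one ankle for later.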